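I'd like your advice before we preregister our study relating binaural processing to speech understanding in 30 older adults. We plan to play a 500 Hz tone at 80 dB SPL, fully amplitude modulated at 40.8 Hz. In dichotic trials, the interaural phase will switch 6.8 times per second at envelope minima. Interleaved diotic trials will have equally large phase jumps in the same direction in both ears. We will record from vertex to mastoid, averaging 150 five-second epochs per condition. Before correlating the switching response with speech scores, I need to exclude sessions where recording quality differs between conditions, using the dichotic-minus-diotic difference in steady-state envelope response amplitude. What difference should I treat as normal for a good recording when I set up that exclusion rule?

My first thought is zero, because both conditions have the same envelope and level. Interleaving should share electrode drift and drowsiness between them, and the diotic jumps control for phase changes within each ear. But zero also requires that nothing specifically binaural contributes at the envelope frequency.

Comparing the rates, I get 40.8/6.8 = 6 exactly. The switching response repeats at 6.8 Hz and need not be sinusoidal, so any sixth harmonic falls directly on the envelope response. Longer epochs cannot separate identical frequencies, and averaging 150 epochs preserves both because both are locked to the stimulus. The diotic control cannot cancel a binaural component that it does not evoke.

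Could that contribution be negligible? If I assume a 200 nV envelope response and a 30 nV harmonic, the measured amplitude could lie anywhere from 200 − 30 = 170 to 200 + 30 = 230 nV, depending on phase. A harmonic several times smaller would hardly matter, while one several times larger would dominate the difference, so I cannot justify a tolerance this way.

Interaural phase could also change the envelope response itself, since binaurally sensitive neurons help generate it. That might make the dichotic response smaller in a flawless recording.

Either effect could vary with the binaural ability you want to measure. Your rule would then risk excluding listeners according to the predictor itself, distorting a correlation based on only 30 people.

I would therefore treat no difference, including zero, as the established normal. Instead, preregister exclusion on residual noise in each condition, estimated from nearby frequency bins that are not multiples of 6.8 Hz, with the cutoff fixed before seeing speech scores. I expect good recordings to have closely matched noise even when their envelope amplitudes differ. I am confident that this is the safer rule, though unsure of the size or sign of the physiological difference.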